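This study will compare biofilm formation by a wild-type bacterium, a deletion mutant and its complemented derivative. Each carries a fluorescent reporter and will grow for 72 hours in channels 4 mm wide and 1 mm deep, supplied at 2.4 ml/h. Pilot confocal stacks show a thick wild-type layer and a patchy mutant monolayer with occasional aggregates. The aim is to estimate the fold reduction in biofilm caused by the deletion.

The primary outcome will be biomass remaining after a standard flush. Wall shear stress, estimated as 6μQ/(wh²) from viscosity, flow, width and depth, is only about 1 mPa during growth. Unattached cells can therefore remain and be scored as biofilm. If half the mutant's signal were loose and the wild type firmly attached, its fold defect would be underestimated by half, regardless of replication.

1. We will increase flow stepwise in spare wild-type channels, choosing a rate and duration that clear drifting cells and bring biomass to a plateau without tearing established structures. No universal setting exists.
2. We will record reporter stacks at marked positions, then flush all channels identically with complete medium at growth temperature. Duration and flow in ml/h will be logged, since pump speeds depend on tubing.
3. We will image those positions again and divide final by initial biomass to obtain each channel's retained fraction.
4. Back at growth flow, we will stain with SYTO 9 and propidium iodide, measure retained biomass and the membrane-damaged fraction, and note filaments, which suggest inhibited division.
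5. We will confirm that the wild type stayed intact, that the mutant grows planktonically in this medium, and that complementation restores biofilm able to withstand the flush.

The fold reduction will be retained wild-type biomass divided by retained mutant biomass, calculated for each independent run. Clumps that wash away will be called loosely associated cells, while viable clumps that remain will support reduced biofilm formation. The pilot images will be described as showing aggregates of untested attachment.

Evidence for this bias is qualitative, so our paired images will establish its size here. Because faster flow can also strip real but fragile biofilm, the earlier measurements will be reported alongside the primary outcome.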